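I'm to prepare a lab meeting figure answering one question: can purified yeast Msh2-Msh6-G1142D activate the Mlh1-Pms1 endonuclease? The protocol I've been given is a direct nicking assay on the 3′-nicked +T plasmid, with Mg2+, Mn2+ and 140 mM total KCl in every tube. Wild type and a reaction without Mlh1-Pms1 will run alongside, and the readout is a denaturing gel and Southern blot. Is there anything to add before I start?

When would a good signal mislead me? It can happen when a mutant is assayed only at 100 mM KCl and then declared proficient. Msh2-Msh6-S1036P activates Mlh1-Pms1 at that concentration, and its severe nicking defect appears at 140 mM.

My tubes are already at 140 mM, and that figure is the total, so the protein stocks are accounted for. I'm also looking at nicking itself. Besides, G1142D is known to activate nicking proficiently at this concentration and to support full repair at 100 mM. There is no low-salt masking to uncover here, and a second buffer wouldn't help answer the question.

I do need to keep the caption to what was asked. G1142D cannot form sliding clamps and is repair-defective in cells, so activation in a tube mustn't turn into a claim that it works in vivo.

I'll run the protocol as written, subtract the background without Mlh1-Pms1, and compare the nicked product with wild type. If they are comparable, the caption will say that G1142D activates Mlh1-Pms1 at 140 mM total KCl.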